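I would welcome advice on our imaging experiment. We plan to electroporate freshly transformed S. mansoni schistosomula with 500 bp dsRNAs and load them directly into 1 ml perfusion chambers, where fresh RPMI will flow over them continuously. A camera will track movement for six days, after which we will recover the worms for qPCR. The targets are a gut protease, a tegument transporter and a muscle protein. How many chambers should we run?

Change the flow before counting chambers, because perfusion will wash away your dsRNA. Newly transformed worms are silenced mainly by what remains around them, probably because they start swallowing it almost immediately. After a pulse and washout, expect only 0–15% knockdown for the protease and about 50% for the transporter. Soaking alone should exceed 75% for both.

1. Stop the pump and omit electroporation. Hold about 400 worms in each 1 ml chamber with 30 µg/ml dsRNA for the full six days. If flow is essential, keep that concentration in the circulating medium and validate it against static wells. Never go above 90 µg/ml, as more brings toxicity without better silencing.
2. Replace RPMI with Basch Medium 169 containing 5% serum. Otherwise you may mostly film dying worms.
3. Try each target in a pilot. The muscle transcript may fall by only 40–75%, although the link with tissue is unproven.
4. Test delivery in your own chambers, because laboratories have had mixed outcomes. Set up soaking alone, a pulse followed by soaking, a pulse followed by washing, and a pulse preceding dsRNA addition. Pair each with irrelevant dsRNA. The washed condition shows the pulse's own contribution.
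5. Count independent worm batches, since chambers filled from one batch are not independent. Calculate d = −log2(1 − k) from the pilot's fractional knockdown k, and let s be the standard deviation of paired ΔCt differences. About 8(s/d)² + 2 batches provides 80% power at two-sided 5% significance. At s = 0.4, that is about three for 75% knockdown but around twenty-five for 15%. Movement will need its own variance estimate.
6. Design qPCR primers beyond the dsRNA's boundaries, because template surviving DNase can obscure knockdown. Also check untargeted transcripts and protein activity, as successful silencing may change nothing on camera.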